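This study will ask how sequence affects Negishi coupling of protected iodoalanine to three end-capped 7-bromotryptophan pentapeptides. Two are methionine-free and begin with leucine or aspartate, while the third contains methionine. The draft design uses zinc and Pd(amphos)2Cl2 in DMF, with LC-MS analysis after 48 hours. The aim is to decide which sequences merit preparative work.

The comparison will be run in neat anhydrous DMSO. In DMF, these peptides dissolve poorly and often give little product, so a solvent limitation could be misread as a side-chain effect. DMSO dissolves them and improves coupling of the methionine-free sequences.

Each reaction will receive argon-degassed peptide, 4.4 equivalents of activated zinc, 4.0 equivalents of iodide and 10 mol% catalyst, with vigorous stirring under argon at 40 °C.

Product, starting bromide and debrominated peptide will be quantified separately. The primary outcome will be product divided by total peptide material. Conversion will not be used for ranking, because it rewards debromination, which continues even in fully dissolved samples. Purified products will be checked by NMR for iodoalanine-derived contamination that LC-MS can miss.

The leucine and aspartate peptides are expected to give nearly half product. The methionine-containing peptide mainly debrominates in either neat solvent, so high conversion will not qualify it for scale-up.

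Preparative work will proceed in neat anhydrous DMSO, beginning with whichever methionine-free peptide gives the larger product fraction.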